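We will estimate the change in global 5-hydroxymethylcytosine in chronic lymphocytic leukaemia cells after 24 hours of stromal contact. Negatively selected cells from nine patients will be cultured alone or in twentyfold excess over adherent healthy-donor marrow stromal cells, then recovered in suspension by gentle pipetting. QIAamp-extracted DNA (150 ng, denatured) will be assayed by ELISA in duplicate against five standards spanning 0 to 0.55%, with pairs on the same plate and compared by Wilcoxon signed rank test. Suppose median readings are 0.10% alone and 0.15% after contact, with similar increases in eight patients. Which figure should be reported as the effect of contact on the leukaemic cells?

Let's put the amounts on the board. Taking the percentages as fractions of input DNA, 150 ng gives us roughly 150 pg of signal alone and 225 pg after contact. Both readings sit inside the standard range, well short of the top, and each pair shares a plate.

Could stromal DNA supply the difference? We start with one stromal cell per twenty leukaemic cells, so even collecting the entire layer would give about 5% stromal DNA. To lift the mixture from 0.10% to 0.15%, that DNA would need about 1.1% 5-hydroxymethylcytosine, which is at or beyond brain levels and far above what we expect in cultured stroma. Gentle pipetting should leave most of the layer behind. If a tenth detaches, we have roughly 0.5% stromal DNA, which would need a content near 10%. Giving the stroma a generous 0.3% instead adds about 0.001 percentage points, against the 0.05 observed. A stromal doubling overnight would not close that gap.

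We should also consider which leukaemic cells we recover. Some die when cultured alone, and some stay attached to the stroma. But these cells barely divide in 24 hours, and selection would need large losses of a very different subset. For example, losing a fifth of the cells, even if they carried none of the mark, would raise the remainder only to 0.125%. Selection is therefore unlikely to explain the rise, although our result describes the recovered cells and includes any benefit of stromal survival support.

We should report an increase of about 0.05 percentage points, from 0.10% to 0.15%, which is roughly 1.5-fold, with no correction for stromal DNA. For the formal estimate, we use the median of the nine within-patient differences, which should be close to that figure, with its confidence interval and the Wilcoxon result.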